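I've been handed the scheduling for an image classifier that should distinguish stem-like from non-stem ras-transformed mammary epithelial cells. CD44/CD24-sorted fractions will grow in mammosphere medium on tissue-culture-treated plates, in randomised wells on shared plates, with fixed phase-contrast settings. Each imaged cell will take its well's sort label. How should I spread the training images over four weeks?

People will worry that the classifier could learn plate or lighting differences, but shared, randomised plates cover that.

The weak point is that labels assigned on day zero pass to every descendant. That's valid only if culture preserves identity, and a medium famous for enriching a type may merely be removing its rivals under other conditions.

If epithelial cells arise in my stem-like wells, I'll be teaching the model to call them stem-like. Later sessions would supply the most cells and the worst labels.

With this line attached in mammosphere medium, CD44-high/CD24-low cells can indeed give rise to epithelial CD44-low/CD24-high cells within 14 days, and the non-stem wells can die altogether. So the medium comes before the calendar. I'll use DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone, in which both phenotypes can last about a month. That stability is unexplained and other groups' results vary, so each weekly imaging session gets sister wells for CD44/CD24 flow, gated on parental cells. Images will enter the training set only when that week's flow supports their labels.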